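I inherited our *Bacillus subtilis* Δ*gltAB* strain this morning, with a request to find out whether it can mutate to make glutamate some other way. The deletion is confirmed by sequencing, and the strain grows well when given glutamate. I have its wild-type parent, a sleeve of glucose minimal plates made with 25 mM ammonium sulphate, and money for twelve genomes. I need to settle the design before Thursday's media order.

My biggest decision is how much ammonium to supply. The plates on hand suit the native pathway. A stand-in, such as aspartase working backwards with aspartate transaminase, needs far more substrate. I could get blank plates and wrongly conclude that the necessary mutations are too rare.

1. I will order four glucose agars at the outset: 25 mM and 134 mM ammonium sulphate, each with and without 74 mM urea. High ammonium with urea is my best prospect.

2. I will spread about 10⁷ washed cells per plate and keep them at 37°C for eight days or longer. Mutants lacking the aspartase repressor, AnsR, should show around day three. I will save some sequencing slots for late colonies and inspect read depth for amplifications. Any LB for keeping isolates gets glucose, since fumarase mutants do poorly without it.

3. If nothing comes up, I will push ammonium towards the wild type's tolerance limit before plating more cells or starting serial transfers. I will record any negative with its concentrations.

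4. I will rebuild candidate mutations individually and in combination, then measure growth rates beside the wild type over roughly 0–300 mM ammonium, remembering that each ammonium sulphate supplies two. Fumarase loss may help without being required. Even if a rebuilt double mutant grows on our ordinary agar, that will not show that the agar could have selected it.

5. I will delete the suspected bypass from the parent and rerun the productive selection. Losing the colonies would tie them to that route under those conditions.

Extra ammonium might also let the parent divide a little and acquire mutations on the plate, although that is only an inference. Osmotic effects are possible too, so I will include an osmotically matched plate without extra nitrogen.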